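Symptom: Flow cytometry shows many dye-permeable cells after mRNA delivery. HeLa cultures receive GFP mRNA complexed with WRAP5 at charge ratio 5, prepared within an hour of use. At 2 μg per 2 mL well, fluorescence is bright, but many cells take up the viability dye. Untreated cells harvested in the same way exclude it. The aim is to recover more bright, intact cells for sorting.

Likely cause: Newly assembled particles can damage membranes at this dose, probably through excess free peptide. Remaking them is unlikely to help, because the same recipe can be harsher when new than after one to three months in the refrigerator.

Action: Use 1 μg per well if that is bright enough. Otherwise, prepare the particles a month ahead. Allow 3 nmol of WRAP5 per microgram of mRNA, dilute each to the same volume in 5% glucose, and add the mRNA to the peptide. Wait 30 minutes, sonicate for five, and store the mixture at 4 °C for 30–90 days. Keep some peptide and frozen mRNA separately.

Verification: Transfect neighbouring wells with stored and newly made particles for four hours without serum, then add serum to 10%. At 24 hours, collect floating and attached cells and analyse them with identical settings and gates. Adopt the stored batch if it yields fewer permeable cells and adequate GFP. If both signals vanish, suspect lost material. This check matters because the evidence is narrow and the size of the benefit is uncertain.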